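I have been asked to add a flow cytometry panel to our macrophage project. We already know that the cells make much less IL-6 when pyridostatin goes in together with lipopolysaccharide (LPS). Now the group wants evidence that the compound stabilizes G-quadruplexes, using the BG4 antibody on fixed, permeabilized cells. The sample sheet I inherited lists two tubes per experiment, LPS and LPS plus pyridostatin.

LPS given before or alongside pyridostatin can erase the rise in BG4 fluorescence while cytokines remain suppressed. This happens on a cytometer just as it does under a microscope, so those two tubes could match even with an active compound.

I therefore need unstimulated cells, given either vehicle or pyridostatin at our IL-6 assay's dose and duration. In each of three independent experiments, I will divide treated mean fluorescence by vehicle mean fluorescence. Ratios consistently above one will support stabilization, although they won't tell me why IL-6 falls.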